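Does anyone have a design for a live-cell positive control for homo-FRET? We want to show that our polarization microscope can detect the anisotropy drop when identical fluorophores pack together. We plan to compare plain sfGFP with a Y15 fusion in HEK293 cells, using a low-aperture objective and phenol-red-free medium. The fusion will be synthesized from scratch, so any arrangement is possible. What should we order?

Best answer: Depolarization by the objective is the standard concern, but your low aperture keeps that small.

Think instead about using an engineered fusion to judge an instrument. A control is only as good as its molecular behavior, and a short interaction motif can lose activity merely through where it is attached. The equipment then tends to get the blame.

Your motif is Y15, and the natural design, with the tag just before the stop codon, happens to assemble badly on sfGFP. There is no established explanation. Fewer fluorophores would be close enough to exchange energy, so anisotropy would stay too high and a sound microscope could seem insensitive.

Order start, Y15, short glycine linker, sfGFP, stop. For a second positive control, use start, sfGFP, linker, Y15, HA, stop, in which the HA keeps the tag off the extreme C-terminus. After subtracting background and correcting detector bias, expect either to roughly halve the anisotropy of plain sfGFP. If you later adapt the control to a monomeric fluorophore, puncta may vanish, as they seem to depend on cargo oligomerization. Judge that version by its anisotropy even if it looks diffuse.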